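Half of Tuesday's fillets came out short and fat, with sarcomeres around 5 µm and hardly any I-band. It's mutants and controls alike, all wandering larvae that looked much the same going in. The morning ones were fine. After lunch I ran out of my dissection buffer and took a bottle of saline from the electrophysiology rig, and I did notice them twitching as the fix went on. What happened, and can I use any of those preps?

They almost certainly hypercontracted because the rig saline contained calcium. Recording salines often have around 0.5 to 2 mM, enough for muscles to contract as the fixative hits and then be fixed short. That explains the twitching, the lost I-bands and both genotypes being affected. The bottle's recipe should confirm it.

Exclude all the afternoon preps from sarcomere, I-band and fibre size measurements, including any that look acceptable, since contraction is too uneven to correct for. I wouldn't trust their thin filament lengths either, because overlap hides the ends. They're still useful for checking muscle number and attachments or testing antibodies, and the morning preps stand.

For the next batch:

- Dissect in cold, calcium-free HL3 with 2 mM EGTA, or your morning buffer if you want to pool with those data.
- Change the buffer twice and leave the pinned fillets for about five minutes to relax.
- Make up the 4% formaldehyde in calcium-free buffer too, and fix for 20 minutes before unpinning.
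- Watch the first fillet as the fix goes on. If it twitches, wash the rest for longer in fresh EGTA buffer.

If you run out again, ask the electrophysiologists for their saline before calcium is added, as they often keep it that way for dissecting.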